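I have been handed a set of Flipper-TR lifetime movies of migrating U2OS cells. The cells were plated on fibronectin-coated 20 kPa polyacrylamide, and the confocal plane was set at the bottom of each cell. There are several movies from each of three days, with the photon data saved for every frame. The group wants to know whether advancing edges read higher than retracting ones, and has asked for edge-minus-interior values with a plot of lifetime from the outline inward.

These images arise because the probe sits in the membrane and fluoresces for longer when the lipids are packed more tightly, which at a given composition usually means higher tension. A bottom slice collects mostly membrane facing the substrate, plus some free membrane curving upward at the outline.

That mixture would matter on glass or PDMS. There, adhered membrane reads about 0.25 ns below free membrane, so even a retracting edge has a high rim 1–2 µm wide. I would then have to look beyond the rim and subtract a profile from actin-arrested cells.

These cells, though, are on 20 kPa polyacrylamide. The top-bottom difference is not evident on such gels from 0.1 to 50 kPa, so mixing the two surfaces should not create a rim. I can keep the edge pixels and do the analysis as requested.

1. I will segment each cell, leave out bright internal vesicles, and fit lifetimes with the same model and photon threshold throughout.
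2. I will track the outline and call sectors advancing above +0.2 µm/min, retracting below −0.2 µm/min, and quiet in between.
3. I will bin lifetime by distance from the outline, reaching at least 10 µm where the cell is large enough.
4. For each sector, I will subtract the interior lifetime from the edge lifetime. The interior reference goes about 10 µm in, since a protrusion's gradient can extend past 5 µm.
5. I will average each class within each cell, compare the classes as pairs, and show the three days separately.

Stiffer gels still support lateral gradients, so there may well be one to find. If advancing edges read higher, I will take that as consistent with greater tension there. The numbers stay in nanoseconds, because lipid composition also affects lifetime and I have no calibration for this line.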